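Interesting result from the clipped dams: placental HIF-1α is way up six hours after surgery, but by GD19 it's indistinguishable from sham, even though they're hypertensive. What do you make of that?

My best bet is a real, transient response. HIF-1α often peaks within hours of hypoxia and then falls as the prolyl hydroxylases it induces degrade it. The insult itself probably eases too. If you used the customary 0.20 to 0.23 mm aortic clip, it nearly occludes the aorta at placement, so your six hour samples may reflect severe ischemia. Collateral flow and fetal loss may then improve oxygenation of the remaining placentas. The hypertension can outlast that trigger, sustained by sFlt-1, inflammation and endothelin.

Still, placental HIF-1α can remain elevated at GD19 in this model, so consider two other explanations. The worst affected placentas may have resorbed, leaving you sampling the healthiest. Collection can also erase a difference, because HIF-1α degrades within minutes of reoxygenation, while anesthesia or delayed dissection can raise it in shams. Freeze placentas immediately, matching timing and horn position, and run both ages on one blot with their own shams.

I'd start with tissue you already have, measuring HIF-2α, which often persists longer, and targets such as Glut1 and Bnip3. Plot those against each dam's pressure, sFlt-1 and resorption rate. Raised targets would suggest continuing hypoxic signaling despite the flat HIF-1α.

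In the next cohort, add 24 and 72 hour points and give pimonidazole, 60 mg/kg about an hour before collection. Stronger staining than in shams at GD19 would indicate persistent hypoxia, while equal staining would favor recovery. Score the labyrinth and junctional zone separately, since whole lysates can hide a regional effect.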